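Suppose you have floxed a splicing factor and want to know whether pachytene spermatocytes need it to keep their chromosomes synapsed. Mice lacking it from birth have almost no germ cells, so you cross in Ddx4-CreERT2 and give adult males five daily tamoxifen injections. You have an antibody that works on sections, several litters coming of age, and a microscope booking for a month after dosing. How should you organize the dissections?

Start with a pilot that samples 0, 2, 4, 6 and 8 days after the last injection, so that you can collect as soon as depletion is adequate. If mice are scarce, keep the first three times.

Why so soon? You may think the protein must be diluted by spermatogonial divisions, but it can vanish from a nondividing spermatocyte within days. If that cell dies, and deficient precursors arrest behind it, the cells you find a month later are largely those that escaped deletion. You would underestimate both the knockout and its effects. Those nearly empty testes in the constitutive mutant are your warning.

At each time, section knockouts and tamoxifen-treated controls. Stage the tubules with peanut agglutinin, identify mid-to-late pachytene cells with SYCP3 and H1t, and count them per tubule cross-section. Add TUNEL to see where death occurs. Spreads cannot do this job, because they give only proportions.

Next, co-stain for your factor and score the negative fraction separately in zygotene and pachytene. Don't substitute a whole-testis blot, where lost cells look like lost protein.

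Now multiply target cells per tubule by their negative fraction. That is your usable yield. Choose the earliest day when most target cells are negative and counts are still near control values. If pachytene counts and negative fractions later fall together while zygotene cells stay negative, suspect death or upstream arrest. Confirm depletion in every mouse you use.

Finally, count backward. Pachytene lasts about a week, so late pachytene cells on day 2 left zygotene before dosing ended. If day 0 zygotene cells still have the protein and normal RPA2 foci, you are probably testing the maintenance of synapsis.

Day 2 is a reasonable guess, but it rests on thin evidence. Extend your pilot if counts hold while depletion keeps improving.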